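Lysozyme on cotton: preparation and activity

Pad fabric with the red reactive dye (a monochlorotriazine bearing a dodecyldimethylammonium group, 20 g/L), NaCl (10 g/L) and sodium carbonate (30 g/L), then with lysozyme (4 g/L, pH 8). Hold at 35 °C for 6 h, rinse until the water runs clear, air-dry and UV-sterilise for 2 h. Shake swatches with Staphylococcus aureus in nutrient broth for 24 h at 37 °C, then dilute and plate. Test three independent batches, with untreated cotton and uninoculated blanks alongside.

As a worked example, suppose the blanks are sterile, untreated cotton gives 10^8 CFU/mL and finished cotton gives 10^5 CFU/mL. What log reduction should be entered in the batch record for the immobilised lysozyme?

Plate counts respond to anything that kills bacteria, slows their growth or removes them from the broth. The fall from 10^8 to 10^5 CFU/mL is 3 logs, but the finished cotton differs from the control in both enzyme and dye.

That dye carries a quaternary ammonium group with a twelve-carbon chain, the membrane-disrupting structure found in common disinfectants. Staphylococcus aureus is very susceptible to such compounds, and a 20 g/L application could plausibly account for the whole effect. Fixed dye can kill or trap cells on contact, while unfixed dye can leach into the broth even after a clear rinse.

Lysozyme is the weaker candidate, because S. aureus has O-acetylated peptidoglycan that strongly resists it. With no active enzyme present, the same sterile blanks and much the same reduction could appear in all three batches.

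No log reduction can therefore be entered for immobilised lysozyme. The record should read "3 log reduction for the complete dye and lysozyme finish versus untreated cotton; enzyme contribution not determined", with the dye the likelier cause. Attribution requires identically processed dye-only cotton and, ideally, dyed cotton bearing inactivated lysozyme, with a quaternary ammonium neutraliser used before plating. Enzyme activity can be checked separately on Micrococcus cell walls against the dye-only control.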